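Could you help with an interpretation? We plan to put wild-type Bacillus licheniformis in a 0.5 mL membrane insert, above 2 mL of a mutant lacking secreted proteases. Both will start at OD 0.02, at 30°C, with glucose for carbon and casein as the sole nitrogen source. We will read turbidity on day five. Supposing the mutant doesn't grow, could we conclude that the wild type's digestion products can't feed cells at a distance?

Your whole culture would be living on food released by a minority of its cells. When some cells pay for digestion and all can take the products, the others probably drain what the producers need to multiply. The supply may then never build up enough for anyone to grow.

Here the wild type pays, and the mutant, with four times the volume at equal density, makes up 80% of the population. Peptides could cross the membrane perfectly well and still leave you with a clear well. You would be ruling out sharing when sharing might have caused the failure.

In B. subtilis on protein, 80% non-producers can stop both strains growing measurably, even across a membrane, while the reverse placement lets both thrive. For your species that is only a suspicion. Results from other labs are mixed, and in some organisms mixtures catch up with pure producers or outyield them.

Before concluding anything, measure the insert too, and compare it with wild type above cell-free medium. Growth only when the mutant is absent would point to suppression. Then put the wild type in the large well, giving 20% mutants, and look for rescue. Since that swap also changes position, vary inoculum ratio and casein concentration within one layout, and follow every mixture to its plateau, even if that comes well after day five.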